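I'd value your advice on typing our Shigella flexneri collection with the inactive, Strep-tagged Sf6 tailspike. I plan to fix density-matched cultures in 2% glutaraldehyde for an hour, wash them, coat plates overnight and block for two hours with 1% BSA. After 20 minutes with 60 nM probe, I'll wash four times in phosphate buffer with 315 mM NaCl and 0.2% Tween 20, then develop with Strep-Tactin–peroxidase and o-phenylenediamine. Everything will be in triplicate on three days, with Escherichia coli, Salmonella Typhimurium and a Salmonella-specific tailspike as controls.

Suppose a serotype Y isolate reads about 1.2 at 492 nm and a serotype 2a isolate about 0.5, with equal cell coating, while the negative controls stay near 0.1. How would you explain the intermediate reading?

My first question is whether 0.5 could simply be probe sticking to fixed cells. Glutaraldehyde alters surfaces and can leave reactive aldehydes, but two hours in BSA should cap most of those, and the salt and detergent washes discourage weak adsorption. More tellingly, identically fixed E. coli and Salmonella stay near 0.1, as does the unrelated tailspike on Shigella. Stickiness would have to supply about four times the entire background, only with this probe and only on Shigella. I think that unlikely.

So I turn to the O-antigen. Serotype Y displays the basic rhamnose and N-acetylglucosamine backbone that Sf6 recognizes. Serotype 2a has the same backbone with added glucose, and usually O-acetyl groups. The tailspike binds about two repeats at a time, so these decorations could weaken the fit, while incompletely modified stretches could leave a smaller number of good sites. Either would leave less probe after four washes.

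Could the 2a isolate just carry less O-antigen? Equal cell coating doesn't guarantee equal polysaccharide. After subtracting background, I get 0.4 against 1.1, so it would need roughly a third as much accessible antigen. That is possible for an individual isolate, and a silver-stained LPS gel would reveal a large deficit, but the known structural difference is the more economical explanation.

I would read the intermediate signal as real but reduced O-antigen binding to serotype 2a, most likely because its modified backbone offers weaker or fewer sites. The absorbance alone cannot distinguish those two possibilities or give an affinity ratio. Preincubating the probe with purified Y polysaccharide should bring both readings towards background if you want confirmation. For typing, I would treat the probe as Y-preferring, include Y and 2a references on each plate, and resolve intermediate isolates with antisera or PCR.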